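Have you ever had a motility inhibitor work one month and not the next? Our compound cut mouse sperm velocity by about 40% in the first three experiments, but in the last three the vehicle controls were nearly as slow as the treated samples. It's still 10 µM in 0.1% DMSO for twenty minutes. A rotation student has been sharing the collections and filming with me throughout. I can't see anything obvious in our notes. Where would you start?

I'd start with compound getting into the controls, since it's the controls that have changed. Plot absolute velocities for all six experiments. If treated values held steady while controls fell to meet them, suspect contaminated DMSO or medium, a shared tip or a reused chamber. Replace the solutions, use disposable chambers and handle vehicle first.

If both groups slowed, poor starting sperm are more likely, leaving little to inhibit. Look for cooling, ageing medium, a new BSA lot or pH drift, especially with bicarbonate medium on the bench. Make fresh medium, measure the temperature on the slide and use wide-bore tips.

Next comes timing. With two people sharing the work, jobs can shift unrecorded, and controls may now wait longer before filming. Ask the student to run through it with you, and compare video timestamps, frame rates and tracking settings. Stagger additions so that every tube gets twenty minutes.

One male can separate most of this. Split his sperm into no addition, old DMSO, fresh DMSO and compound, in both old and fresh medium, filming at zero and twenty minutes. Slowing only with old DMSO or old medium identifies the reagent, while slowness everywhere from the outset points to collection, the stage or the male. If everything looks fine, each of you should process one cauda from the same animal. Then set a minimum control velocity for accepting future runs.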